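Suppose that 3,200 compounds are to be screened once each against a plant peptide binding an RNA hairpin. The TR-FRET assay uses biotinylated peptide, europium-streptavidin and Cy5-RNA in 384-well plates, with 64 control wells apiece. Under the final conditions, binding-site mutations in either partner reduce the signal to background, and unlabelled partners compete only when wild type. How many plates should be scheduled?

The schedule relies on labelled molecules behaving like native ones. Labels can create contacts of their own, which mislead when they sustain a signal without the proper binding site. With Tat peptide and TAR RNA, biotin-streptavidin detection gives just such a bright, poorly displaced signal, so dimmer FLAG detection with a short RNA is preferable.

Here, however, the signal requires both binding sites and yields to the correct competitors. Those are the tests by which a tag should be chosen, and this configuration passes them, so keep it.

Each plate holds 320 compounds, making ten plates. Divide the controls between uninhibited and competitor-treated wells, calculate the 665/615 nm emission ratio, and accept plates with Z′ above 0.5.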